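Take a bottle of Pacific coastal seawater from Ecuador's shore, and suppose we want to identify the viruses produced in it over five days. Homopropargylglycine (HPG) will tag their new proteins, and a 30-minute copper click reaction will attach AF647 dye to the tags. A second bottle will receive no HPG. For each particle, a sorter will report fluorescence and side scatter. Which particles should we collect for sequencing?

A hasty reading would treat every particle below the fluorescence threshold as old, although new viruses can fall there too.

Let N be the number of tagged viruses passing the laser, F their measured fluorescence, and T a threshold at the upper edge of the untagged control. Then:

Expected viruses recovered ≈ N × P(F > T).

Here P is the fraction exceeding the threshold. When signal and noise overlap almost completely, it approaches zero, and even abundant viruses go largely uncollected. Simply lowering T admits noise. We need to raise F or reduce the background that fixes T.

In Pacific coastal seawater, extending the reaction from 30 minutes to six hours does both. The formula does not explain why background falls, and that remains an open question. It does show that T must come from a control reacted equally long.

Finally, recovery is useful only if the DNA can be read, and after six hours it can. We therefore react both concentrates for six hours with fresh, argon-purged reagents, closed and dark at room temperature, then wash, sort above T, amplify and sequence.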